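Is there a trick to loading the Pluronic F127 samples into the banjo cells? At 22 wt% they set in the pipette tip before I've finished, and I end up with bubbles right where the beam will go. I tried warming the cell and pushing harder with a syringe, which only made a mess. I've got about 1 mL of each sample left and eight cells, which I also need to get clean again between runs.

Load them cold. F127 gels on warming, and at 22 wt% it sets around room temperature, so heating the cell works against you. On ice it becomes a runny liquid.

1. Put the samples on ice for 20 to 30 minutes, or in the fridge overnight. Chill the cells, tips and syringes too, in sealed bags to keep condensation out.
2. Spin the cold samples briefly to remove bubbles and collect every drop.
3. Keep the cell on a cold block and fill slowly from the bottom with a gel-loading tip or long blunt needle, leaving room in the neck for air to escape. A typical 1 mm banjo takes about 0.3 mL, so you have enough for about three fills.
4. Stopper it and stand it upright in the fridge until any bubbles rise. This should also rescue cells you've already filled.
5. Let it set upright at room temperature, wipe the windows and check the beam area against a light.

To clean the cells, chill them again and draw out the sample, which you can keep. Rinse several times with ice-cold water, then with ethanol, and dry with nitrogen. For stubborn residue, soak in cold 1 to 2% Hellmanex and rinse thoroughly. Rotating two sets of four lets one set dry and chill while the other runs.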